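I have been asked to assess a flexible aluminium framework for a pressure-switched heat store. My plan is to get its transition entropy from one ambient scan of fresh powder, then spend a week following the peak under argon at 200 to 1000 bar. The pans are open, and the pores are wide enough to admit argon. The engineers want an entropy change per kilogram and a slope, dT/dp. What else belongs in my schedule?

These two numbers would come from powders with different histories, one untouched and one cycled for days in a gas that can get inside it. For ZIF-4(Zn) in nitrogen, that history matters enormously. The recovered solid transforms about 50 K higher, gives roughly a tenth of the entropy change and, after long runs, contains a dense polymorph. My framework in argon might escape all this, but I can't build a design figure on that hope.

So I need a wide ambient scan and a room-temperature diffraction pattern at both ends of the week. I can pool the data only if both pairs match and the ambient point sits on the pressurized trend.

A displaced peak, a smaller peak or extra reflections would mean I have a second material. Its slope would come from pressurized points only, and its entropy change from the final scan. I would report that per total mass and also divided by the fraction that diffraction shows still transforms, calling the latter a minimum if some inactive solid goes uncounted. I'll book both instruments for the day before loading and the day after venting.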